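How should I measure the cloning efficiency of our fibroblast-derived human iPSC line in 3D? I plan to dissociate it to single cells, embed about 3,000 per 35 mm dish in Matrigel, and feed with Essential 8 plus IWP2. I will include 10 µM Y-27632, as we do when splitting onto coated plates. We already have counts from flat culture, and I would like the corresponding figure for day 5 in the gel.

A count from that setup would probably understate what your line can do. Y-27632 protects dissociated cells on plates, but many still die when scattered through a gel in Essential 8 (E8), which has no albumin. Seed with 1% serum albumin as well as the inhibitor, and survival should approach what CloneR gives. Albumin might limit oxidative damage or carry lipids, though the mechanism here is untested.

1. Dissolve 100 mg human or bovine serum albumin in complete E8 to make 10 mL, and filter-sterilise. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2, giving 10 µM and 2 µM. You can substitute 10% CloneR for the albumin and Y-27632, but keep IWP2 to suppress mesodermal differentiation.
2. Suspend 3,000 cells in 100 µL of this medium and mix with 100 µL Matrigel.
3. Set the gel at 37°C for 30–60 minutes, then cover with 3 mL of the same medium.
4. After 24 hours, change to medium without albumin or CloneR. Continue IWP2 throughout. Retain Y-27632 at first, since the best withdrawal time is unsettled.
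5. Count on day 5. Percentage efficiency is 100 × colonies / cells seeded.
6. Look for single-layered rosettes with one Ezrin-lined lumen, expressing OCT4, SOX2, NANOG and OTX2 but not TBXT. Also embed a mixture of fluorescent and unlabelled cells, because mosaic colonies will reveal aggregation.

The support for this is thin and other labs' results are mixed, so treat the doses as working values and check the benefit in your line. Run Y-27632 alone, albumin alone, both together and CloneR, each in triplicate. If survival stays poor, try leaving the supplements in for all five days.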